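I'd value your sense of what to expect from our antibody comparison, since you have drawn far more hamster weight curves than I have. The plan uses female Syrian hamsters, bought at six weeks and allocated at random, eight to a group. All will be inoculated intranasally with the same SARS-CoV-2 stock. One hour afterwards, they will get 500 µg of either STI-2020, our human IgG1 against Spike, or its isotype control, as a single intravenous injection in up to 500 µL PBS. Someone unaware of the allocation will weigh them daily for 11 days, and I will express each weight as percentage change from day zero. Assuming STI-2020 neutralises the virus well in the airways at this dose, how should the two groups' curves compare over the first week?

My first thought is whether the injection itself could move the weights. A hamster of this age weighs roughly 80 to 100 g, so 500 µg is about 5 to 6 mg/kg, an ordinary antibody dose. The 500 µL is roughly 8% of its blood volume, which is tolerable when given slowly. To obscure the disease, the injection would have to cost several percent of body weight for days. I would expect a percent or two at most from handling and anaesthesia, and the isotype group shares that burden along with the foreign protein. Any response against human IgG should take a week or more to matter.

Next I wonder whether the antibody arrives too late or runs out. In roughly 4 mL of plasma, it starts above 100 µg/mL. Even if airway levels are only about a hundredth of that, I am assuming they neutralise well. Some cells will be infected during the first hour, but a replication cycle takes roughly eight hours or more, so antibody should be reaching the tissue as the first progeny emerge. A half-life of several days also comfortably covers the viral peak around days two to three. Nasal infection may persist, but weight loss largely follows lung disease.

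So I expect the curves to start together, perhaps both dipping slightly, and to separate around days two to four. The controls should fall to roughly 5 to 15% below starting weight at days five to seven, depending on the stock and inoculum, and then begin recovering. The STI-2020 group should lose little or nothing, perhaps up to 3% early on, and be at or above baseline by the end of the week, since these animals are still growing. The gap should be widest around days five to seven, at roughly ten percentage points.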